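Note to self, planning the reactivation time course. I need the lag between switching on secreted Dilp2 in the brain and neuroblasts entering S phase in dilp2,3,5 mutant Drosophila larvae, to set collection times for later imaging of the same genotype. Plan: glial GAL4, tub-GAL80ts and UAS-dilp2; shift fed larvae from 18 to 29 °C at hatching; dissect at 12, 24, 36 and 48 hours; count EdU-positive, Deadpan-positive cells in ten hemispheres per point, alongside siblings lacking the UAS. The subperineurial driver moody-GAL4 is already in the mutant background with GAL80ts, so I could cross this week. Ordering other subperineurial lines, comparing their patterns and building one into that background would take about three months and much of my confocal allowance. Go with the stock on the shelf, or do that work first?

The measured lag will include loss of GAL80 repression, accumulation of Dilp2, secretion and the neuroblast response. A different driver could change that total, which would matter if the aim were the intrinsic response time to Dilp2. Here the aim is to schedule imaging of the same genotype, so any delay peculiar to moody-GAL4 belongs in the answer.

The driver could be weak in young, insulin-deficient larvae, whose glia may be undersized. However, subperineurial glia are present from embryogenesis and lie close to the neuroblasts, and nothing stated suggests that the driver fails. The time course itself would reveal an inadequate response far sooner than a comparison of lines. Expression outside the brain would complicate a claim about the source of Dilp2, but would leave the collection times valid.

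The shift to 29 °C also speeds development, while feeding stimulates the remaining insulin-like peptides, including glial Dilp6. Some reactivation may therefore occur without the transgene. Siblings lacking the UAS share the temperature, food and GAL4, so they measure that background at every point. Twelve hour spacing will only bracket the onset, but a bracket is enough to choose imaging times.

The labelling step could supply a signal of its own, since media for dissected brains often contain insulin or serum, which might push control neuroblasts towards S phase. A short EdU pulse leaves little time for that, because quiescent cells need hours of growth before replicating, and both genotypes receive the same treatment.

None of these concerns would be resolved by three months of stock building, which would also consume confocal time needed for the imaging itself. With high confidence, the right course is to cross the moody-GAL4 stock this week and run the time course as planned.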